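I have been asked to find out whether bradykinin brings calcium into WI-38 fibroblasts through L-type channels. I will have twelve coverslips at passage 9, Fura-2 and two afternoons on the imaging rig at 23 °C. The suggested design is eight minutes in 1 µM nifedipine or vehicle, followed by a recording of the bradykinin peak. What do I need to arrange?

I need those eight minutes on the trace. Nifedipine at this dose pushes up the Fura-2 signal in essentially every WI-38 cell at this passage. If I start late, I will call an elevated signal "rest" and could misread the peak in either direction.

My first coverslips will get two drug-free minutes, then fresh, foil-wrapped nifedipine or vehicle for eight minutes at my usual illumination, then bradykinin to check responsiveness. If vehicle moves the ratio, I will sort out the solvent or exchange. If only nifedipine does, it is out.

Then I will swap about 50 mM NaCl for KCl, since 20 mM may depolarise too weakly. Should calcium enter, I will try diltiazem alone, against potassium and against bradykinin. That pairing is my starting point, without proof that it works well in WI-38. Should nothing enter, I will turn to calcium removal and add-back to examine TRPV4 and store-operated routes.

I will write "L-type" only if the blocker is quiet alone and cuts both responses.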